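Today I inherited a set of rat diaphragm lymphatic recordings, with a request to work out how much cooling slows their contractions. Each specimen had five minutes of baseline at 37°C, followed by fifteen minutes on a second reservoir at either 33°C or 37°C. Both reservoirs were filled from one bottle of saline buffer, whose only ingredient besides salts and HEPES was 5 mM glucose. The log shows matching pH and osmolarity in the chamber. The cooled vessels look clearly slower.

Could the change of bath have slowed them for some reason besides temperature? That would be a concern if someone had balanced the solutions with sorbitol, which depresses frequency in this tissue even when osmolarity stays the same. A long stay in mannitol or a high glucose concentration would also make me question the baseline. Here, though, both reservoirs held the same buffer, with 5 mM glucose and no sugar alcohol. Nothing was substituted, so I have no substitution to validate.

I will do the ordinary analysis. I will count contractions in each minute, divide by that specimen's mean baseline frequency and plot the result alongside chamber temperature. Then I will compare the cooled specimens with those kept at 37°C over the same minutes, once the temperature has settled. The warm group accounts for drift and for any disturbance from switching reservoirs. I will report the difference with a confidence interval, treating animals as the independent units, and interpret it as the effect of cooling.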